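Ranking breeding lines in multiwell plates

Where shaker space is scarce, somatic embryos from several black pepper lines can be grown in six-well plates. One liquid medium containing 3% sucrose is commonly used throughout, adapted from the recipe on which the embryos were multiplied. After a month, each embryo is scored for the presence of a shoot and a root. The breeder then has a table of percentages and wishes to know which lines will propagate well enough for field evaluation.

The telling detail is that every well inherited its sugar from the multiplication stage. Black pepper embryos converted on sucrose tend to form feeble taproots and glassy shoots, and losses of around half are likely in soil. A presence score conceals this weakness, while later deaths may be blamed on the line when the medium is responsible.

Conversion should instead take place in full-strength, hormone-free liquid Schenk and Hildebrandt medium in which 30 g/L glucose takes the place of sucrose entirely. The liquid is exchanged midway through a 30-day culture. Glucose favours stout, branched taproots, and such plantlets usually survive direct potting when kept under moist clear bags for 15 days. Stock cultures remain on 10 g/L sucrose.

Because the response is documented in just two closely related varieties, it needs confirming for new lines and vessels. Each line is given three or more independent cultures per sugar and assessed for taproot thickness, branching and glassiness. Lines are ranked after hardening, by the fraction converted multiplied by the fraction surviving.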